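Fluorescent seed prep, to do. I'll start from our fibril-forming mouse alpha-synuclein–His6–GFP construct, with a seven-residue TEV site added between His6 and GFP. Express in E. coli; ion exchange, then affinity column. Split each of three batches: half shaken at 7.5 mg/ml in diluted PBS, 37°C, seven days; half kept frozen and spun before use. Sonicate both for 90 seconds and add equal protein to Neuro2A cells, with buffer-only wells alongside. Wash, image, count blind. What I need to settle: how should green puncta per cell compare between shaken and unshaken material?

Let's follow the two halves. A week of shaking at this concentration should make fibrils, which sonication breaks into fragments carrying many GFPs each. These bind cells and enter them as bright spots. The frozen, spun half should stay mostly soluble and largely wash away.

Could the TEV site prevent assembly? It would have to disrupt the synuclein core, yet we're adding just seven residues beyond the flexible C-terminus and His6, in a fusion that already tolerates GFP. That is unlikely, and these puncta don't require seeding anyway.

Does equal protein give us a fair comparison? Only one half spends a week warm, and only the other is spun, so fluorescence and protein losses needn't cancel. However, GFP is stable and would have to lose most of its brightness to hide fibrils. Measuring concentration after the spin handles the protein loss. Sonication could also create some aggregates in the soluble half, but 90 seconds, kept cool, is unlikely to rival seven days of shaking.

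We should see many more green puncta per cell with shaken material. Unshaken protein should give few puncta or faint fluorescence, close to the buffer wells. We'd report these as cell-associated aggregates, since washing leaves some on the surface.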